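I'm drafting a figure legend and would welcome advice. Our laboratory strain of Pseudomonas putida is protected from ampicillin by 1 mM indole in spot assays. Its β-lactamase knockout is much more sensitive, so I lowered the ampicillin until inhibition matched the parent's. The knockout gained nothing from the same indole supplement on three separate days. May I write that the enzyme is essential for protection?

You gave the knockout its own ampicillin dose but kept the parent's indole dose. A mutation can shift both, so your replicates may all have missed the concentration that works.

Keep the matched ampicillin levels and test both strains at 0, 0.1, 0.25, 0.5 and 1 mM indole, each with an antibiotic-free partner plate. Bag the concentrations separately, since the vapour also protects, and count at 24 hours. At each concentration, divide the ampicillin count by its partner's count, take log10, and subtract the corresponding value without indole. If the knockout stays near zero, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin levels. Look in both directions, because the evidence for shifts is only qualitative and cannot predict yours.

A reproducible rise anywhere means the enzyme is not essential. A displaced peak suggests it influences the effective dose, and a smaller peak suggests it contributes. Claim a requirement within your range only if the curve stays flat and complementation restores protection. For now, write that protection was not detected at 1 mM.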